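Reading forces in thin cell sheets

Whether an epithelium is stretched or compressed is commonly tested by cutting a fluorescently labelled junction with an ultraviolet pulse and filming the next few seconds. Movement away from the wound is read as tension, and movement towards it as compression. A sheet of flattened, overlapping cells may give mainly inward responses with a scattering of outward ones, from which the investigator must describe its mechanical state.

Exclude nuclear damage before interpreting the outward responses. In such sheets, nuclei often extend beneath junctions, unseen in the junction channel, and hitting one is associated with movement that mimics tension. Label nuclei in a second colour, collect a stack immediately before firing, and choose sites where every nucleus clears the damage zone seen in pilot cuts. Image again afterwards, score hits blind to movement, and report them separately. Only outward movement with intact nuclei suggests local tension. Because the association comes from one tissue, test it by cutting both over and away from nuclei.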